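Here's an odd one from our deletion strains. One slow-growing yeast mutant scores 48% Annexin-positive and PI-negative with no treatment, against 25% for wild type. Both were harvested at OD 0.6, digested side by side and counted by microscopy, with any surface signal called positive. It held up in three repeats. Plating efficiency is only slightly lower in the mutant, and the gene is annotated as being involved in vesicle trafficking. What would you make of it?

I doubt this is apoptosis, given the near-normal plating. Your 25% wild-type background suggests that scoring or digestion is generating positives. I would consider, in order:

1. You may be counting bud scars, which can expose phosphatidylserine in untreated, digested cells. Matching OD does not match the proportion of scarred mothers. This may not explain the whole gap, so co-stain with Calcofluor white and compare scar frequencies. Recount cells with Annexin patches outside chitin rings, keeping those on chitin spots, which mark wounds.
2. The mutant may respond differently to digestion, since trafficking defects often alter the wall. Titrate enzyme and time with 1.2 M sorbitol throughout, and compare strains at equal spheroplasting. A shrinking gap implicates the preparation.
3. It may really expose more phosphatidylserine, perhaps by mislocalizing a flippase. Test intact cells for papuamide hypersensitivity, with a drs2 or cho1 deletion as a sensitive or resistant control, respectively.
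4. Autofluorescence may inflate the count. Rescore blind, above a threshold set with calcium-free controls, tallying continuous rims separately.

If the difference survives these checks, confirm it by complementation.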